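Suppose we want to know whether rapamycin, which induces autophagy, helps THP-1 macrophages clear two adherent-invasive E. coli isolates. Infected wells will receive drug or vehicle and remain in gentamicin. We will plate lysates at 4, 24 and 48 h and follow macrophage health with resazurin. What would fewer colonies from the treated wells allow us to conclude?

Begin with what produces a colony: a bacterium that is alive and inside an attached macrophage at lysis. Between two samples,

change in lysate count = divisions − deaths inside cells − departures from the monolayer.

Clearance concerns the deaths, so reading it from the lysate assumes that departures are negligible. Yet some adherent-invasive E. coli come out of dying THP-1 cells alive while the culture's metabolic signal stays normal. Resazurin therefore cannot justify the assumption. Nor can plating the usual medium, since its gentamicin kills bacteria that emerge.

It follows that we need an interval without antibiotic, placed where lysate counts fall most steeply.

1. Wash twice with PBS. Plate the final wash to expose bacteria carried over.
2. Add 1 mL of antibiotic-free RPMI for 2 h.
3. Collect and centrifuge the medium, and plate the recovered bacteria. Call the count per well S.
4. Lyse that well with 1% Triton and plate it to obtain L.
5. Calculate release as S/(S + L). A high releaser can reach roughly a tenth, and a low one nearer a hundredth.

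Now consider what else feeds S. It includes detached infected cells, and it would swell if bacteria divided in the medium. Whether they do so within this interval is unsettled, so test each isolate, with and without drug. Withdraw supernatant from a spare well at 20 min, spin gently to remove macrophages, and plate it both immediately and after 2 h at 37 °C. With no cells left to supply bacteria, an increase means growth. Microscopy also serves, but optical density is too insensitive. Keep 2 h if nothing multiplies. Otherwise try 20 min, verifying that release remains measurable.

Finally, S covers only this interval, so it cannot reconstruct earlier losses. We will credit rapamycin with improving clearance if L falls further than with vehicle, release is low and similar in both arms, and the monolayers are intact. If release is high, we will report it beside L and withhold that claim.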